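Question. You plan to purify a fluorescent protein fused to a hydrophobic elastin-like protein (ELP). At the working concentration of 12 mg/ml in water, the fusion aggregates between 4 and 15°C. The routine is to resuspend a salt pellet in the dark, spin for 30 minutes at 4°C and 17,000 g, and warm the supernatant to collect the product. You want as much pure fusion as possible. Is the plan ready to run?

Model answer. Not every step has room to spare: the one meant to keep the product dissolved runs at the temperature where it starts to come out of solution.

A material that aggregates over a range is neither wholly soluble nor wholly insoluble at the edge of that range. Much of it can stay up during centrifugation, but a longer run probably brings down more of the early aggregates, and any warming in the rotor may add to them.

Here those aggregates would be thrown away with the debris, and the shortfall might be blamed on expression. An unfused ELP in this state can lose about a third in 30 minutes, against a fifth or less in two. That estimate rests on one construct, so for the fusion it is a suspicion to test.

The spin time therefore needs settling first. Spin aliquots for 2, 5, 10 and 30 minutes, checking their temperature afterward. Quantify both fractions on a gel, correct for volume and dilution, and divide pellet fusion by total fusion. Adopt the shortest spin that clears the contaminants. Do this before adding urea to improve solubility, because 4 M can lift an ELP's transition above 50°C and defeat the warm collection step.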